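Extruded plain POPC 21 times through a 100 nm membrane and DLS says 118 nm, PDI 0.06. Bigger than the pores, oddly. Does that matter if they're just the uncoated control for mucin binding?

It doesn't matter, and 118 nm with a PDI of 0.06 is just what a good POPC extrusion looks like. Fluid vesicles deform as they squeeze through the pores, so they can emerge slightly larger than the nominal diameter. DLS also reports an intensity-weighted hydrodynamic size, which favours the larger vesicles. More passes would change very little, so use them as they are.

A few things will help the mucin comparison:

- Make the coated sample from this same batch if the formulation allows, and compare at equal lipid concentration, since washing after coating loses material. The coated vesicles will normally be somewhat larger.
- Keep pH and ionic strength identical, because both strongly affect mucin binding.
- Run mucin alone at each concentration. It scatters light and contains aggregates that can be mistaken for bound vesicles, so hydrate it overnight in the cold and spin out the debris first.
- Record size and zeta before adding mucin. POPC should be near neutral or slightly negative and show little binding, though free mucin can pull the mixture's zeta reading negative.

If you follow binding by DLS, remember that mucin raises viscosity, which makes vesicles look larger unless you correct for it. Store the control at 4 °C without freezing, aim to use it within a week, and recheck its size on the day.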